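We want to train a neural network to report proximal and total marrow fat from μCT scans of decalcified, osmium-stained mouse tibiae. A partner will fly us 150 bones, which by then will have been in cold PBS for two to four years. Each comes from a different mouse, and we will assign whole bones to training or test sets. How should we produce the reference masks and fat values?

People usually worry about one animal's slices appearing in both sets, but your split by whole bones prevents that. I would look instead at the assumption that a long-stored specimen still contains what it did in life. If material has escaped, even a flawless outline of the remainder gives too small an answer, and any method calibrated against it inherits the error.

After years of storage and air travel, a tibia's proximal wall can be split and the marrow partly gone. Whether either exposure causes this is unproven. Your annotators would record a lean bone, the network would agree, and its test score would look excellent. Yet both would underestimate proximal and total fat, potentially enough to conceal real treatment effects.

Give every bone an integrity label before it gets a mask. Distal staining can't supply that label, because distal fat looks normal in ruptured bones. Have annotators, blind to the animal's details, page through the cross-sections with the dim cortex brought into view, seeking a breach with lost or extruding marrow. They should not count vascular canals or scant staining alone. Do this ahead of contour interpolation, which can draw a wall across the hole.

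Next, apply one threshold within the cavity, and compare the two classes above and below the tibia-fibula junction, matching sex and treatment. Take proximal and total reference values from intact bones only, and keep the ruptured scans as a separately labelled set.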